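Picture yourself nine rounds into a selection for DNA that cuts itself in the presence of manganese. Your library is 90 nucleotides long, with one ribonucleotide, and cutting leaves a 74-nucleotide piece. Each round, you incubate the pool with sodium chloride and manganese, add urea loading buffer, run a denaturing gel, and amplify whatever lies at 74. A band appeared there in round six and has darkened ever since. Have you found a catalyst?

You cannot tell yet, because you have been selecting for a position on a gel. The reaction's cations went into your loading buffer, and they let some guanine-rich strands fold even in 7 M urea. Those compact, uncut strands can run with the product, so you amplify them every round. Heating and leaving the tube on the bench won't save you, since they refold within minutes.

So change the workup. Add twice as much EDTA as manganese. That leaves the sodium, so precipitate with ethanol and wash with 70% ethanol. Dissolve in 7 M urea with EDTA and no added salt. Get the gel ready, heat at 90 °C for five minutes, and load at once.

Nobody knows how often folding takes over a selection, so test your own band today. Elute it, heat it without salt, and rerun it immediately beside markers. Cut DNA stays at 74, while intact DNA goes back to 90. If most goes back, return to an early pool and select again with the new workup.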